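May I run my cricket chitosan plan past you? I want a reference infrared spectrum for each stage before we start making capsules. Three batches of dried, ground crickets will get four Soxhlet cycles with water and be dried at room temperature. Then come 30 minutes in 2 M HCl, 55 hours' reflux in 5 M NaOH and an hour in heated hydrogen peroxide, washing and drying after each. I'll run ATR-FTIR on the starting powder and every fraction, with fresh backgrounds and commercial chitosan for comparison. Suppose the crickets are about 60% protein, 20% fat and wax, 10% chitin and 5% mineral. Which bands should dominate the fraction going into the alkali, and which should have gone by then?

The Soxhlet step looks like defatting, but your solvent is water. It removes salts, sugars and some soluble protein while leaving nearly all the fat and wax, however many cycles you run. Its heat also denatures protein, helping to keep it in the solid. Could that greasy residue block the later reagents? It may slow wetting, but stirred, ground powder should still lose most of its mineral in 2 M HCl, and 55 hours in refluxing alkali will saponify the fat.

The brief acid treatment extracts some more protein and protonates carboxylates, but hydrolyses little peptide or ester. With only 5% mineral to remove, you will still have very roughly 60–65% protein, 20–30% lipid and 10–15% chitin. Pressing this powder onto the ATR crystal can also squeeze oil into the micrometre or two being sampled, exaggerating the lipid bands.

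Expect the fraction entering the alkali to look much like your starting powder. Protein will give strong bands near 3280, 1630–1650 and 1520–1540 cm⁻¹, alongside strong lipid bands near 2920, 2850 and 1740 cm⁻¹. Chitin's sugar bands at about 1155–1020 cm⁻¹ will be secondary, and its amide bands buried under protein. No major band should have gone. Only weak contributions from solubles, phosphate near 1030 cm⁻¹ and any carbonate near 1420 and 870 cm⁻¹ should fade. Label this reference demineralised cricket meal, and expect a resemblance to chitosan only after the alkali. If you want the lipid bands gone earlier, add a hexane or petroleum ether extraction.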